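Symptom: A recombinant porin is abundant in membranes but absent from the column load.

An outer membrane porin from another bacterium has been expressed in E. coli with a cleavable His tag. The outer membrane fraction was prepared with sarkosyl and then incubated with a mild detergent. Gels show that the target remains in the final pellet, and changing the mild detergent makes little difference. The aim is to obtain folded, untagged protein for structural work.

Possible cause: The sarkosyl step itself can make the target resistant to a detergent that would release it from total membranes. This can happen with a protocol that is reliable in the source organism. Do not diagnose misfolding from this pellet or keep screening detergents on it alone.

Diagnosis: Return to untreated total membranes. For each candidate detergent, including 1% SB3-14 and 5% Elugent, set up one small extraction with prior sarkosyl treatment and one without. Compare all pellets and supernatants, the sarkosyl wash among them, at equivalent loading on a blot. If the target dissolves only when the pretreatment is omitted, drop that step. Also confirm that the tag can be removed in each candidate, as SB3-14 can stop TEV protease working.

Remedy: Start from these conditions.

1. Disperse total membranes by homogenisation in 5% (v/v) Elugent, 150 mM NaCl and 20 mM Tris-HCl pH 8.0, plus EDTA-free protease inhibitors. Mix overnight at 4 °C.
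2. Remove insoluble material at 100,000 × g for one hour.
3. Add three volumes of detergent-free buffer to reach 1.25% Elugent. Cycle the extract through nickel resin overnight at 4 °C.
4. Rinse the resin with buffer containing 0.25% Elugent and 30 mM imidazole. Elute in the same buffer with 250 mM imidazole.
5. Digest overnight at room temperature with His-tagged TEV during dialysis to 10 mM imidazole. Collect what passes through a second nickel column.
6. Replace the Elugent mixture with a defined detergent, such as 0.45% (w/v) C8E4, by size exclusion.

Verification: Chromatography takes over the job of removing inner membrane proteins. Once the porin is pure, evaluate its fold from its oligomeric state on size exclusion and its gel migration with and without boiling.

Limits: Support is qualitative and confined to one protein. Neither the mechanism nor the sarkosyl concentration responsible is established. Many porins tolerate sarkosyl, so keep it wherever the small extractions show good recovery.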